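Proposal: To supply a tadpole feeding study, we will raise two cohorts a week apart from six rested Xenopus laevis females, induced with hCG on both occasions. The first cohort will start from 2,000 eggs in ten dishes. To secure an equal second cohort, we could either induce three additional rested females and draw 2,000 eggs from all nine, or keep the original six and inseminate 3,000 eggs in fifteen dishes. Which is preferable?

Review: Both options insure against a weaker repeat harvest, but one mainly enlarges the stock available and the other enlarges the amount processed. When the stock is ample and the fraction that succeeds declines, extra stock does little unless more of it is put through.

The stock here is eggs laid, and six females should ordinarily produce several times what either option uses. Under the first option, about two-thirds of the inseminated eggs would still come from re-induced females. The newcomers would offset only part of any fall in cleavage, so three more animals would be injected and the cohort could still be small.

I favour the second option. Females induced again after seven days lay about as many eggs as they did initially, and any deficit is more likely to be in fertilisability. Plan on roughly two-thirds of the first cleavage proportion, treating this as a cautious figure for an unexplained effect that is less well supported than the constant yield. If 60% cleave initially, 2,000 eggs give 1,200 embryos, and 3,000 at 40% would match them. Keep the six clutches separate, score cleavage early, and inseminate more eggs if any clutch fails.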